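In closely related Salmonella Newport genomes assembled by Unicycler from R9.4.1 nanopore reads and deep Illumina coverage, running the long-read polisher medaka before the short-read polisher NextPolish leaves several times fewer base errors than NextPolish alone. Polishers correct an assembly using the reads, yet medaka first raises errors from tens to a couple of thousand. Skipping it for that reason leaves a few dozen final errors instead of a handful. These counts exclude regions, mostly repeats, that cannot be scored reliably.

The benefit depends on the final polisher undoing medaka's damage. Part of the extra gain may come from long reads repairing repeats where short reads align ambiguously, though these hold only about a third of Unicycler's errors.

After Unicycler, run one medaka round, choosing the model for your basecaller. Then run four NextPolish rounds, though one often suffices. Four POLCA rounds work about as well. The long-read polisher Racon makes little difference before medaka and adds errors after it. Polypolish after NextPolish gains nothing and can add errors.

Medaka also saves a few dozen errors when Polypolish replaces NextPolish. On assemblies from the long-read assembler Flye, it saves only a few before NextPolish, but more before the other short-read polishers named here.

Skipping medaka on a Unicycler assembly is right if no short-read polishing will follow, or if you must finish with Pilon or ntEdit. Running medaka leaves tens of extra errors with Pilon and thousands with ntEdit. You can also skip it if you need only gene order or plasmid content, because it makes only small edits.

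The benefit isn't established for other strains or species, R10 reads, other hybrid assemblers or software versions, or Illumina coverage that is patchy or well below about 80-fold. In those cases, check on one or two isolates. Medaka itself takes only minutes.

1. Finish the same assembly with NextPolish, both with and without medaka first.
2. Align the two final assemblies, for example with MUMmer.
3. Judge each disagreement against a highly accurate PacBio HiFi reference from the same isolate, ignoring poorly supported regions. Without one, try inspecting both read sets at each site. Favour uniquely aligned Illumina reads in runs of a single base, where nanopore reads often err.

Decide on total errors, since even the best pipelines leave a few. If most disagreements cannot be judged, exclude those sites when comparing isolates. If the versions tie or the medaka version is worse, skip medaka. If it wins at most sites, use it for the remaining isolates.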